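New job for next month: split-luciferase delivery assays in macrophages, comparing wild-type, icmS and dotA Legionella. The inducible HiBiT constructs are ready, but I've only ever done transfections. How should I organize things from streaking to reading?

Start with the macrophages, because they need to express cytosolic LgBiT and they transfect poorly. Get or make a stable RAW264.7 or THP-1 line now, arrange BSL-2 training, and make your first week a pilot.

1. On Thursday, streak the strains on CYE with plasmid selection, adding thymidine if they require it. Colonies take three to four days at 37°C. Include RalF as a largely IcmS-independent control and SdeA as a dependent one.
2. On Monday, make heavy patches and grow them for two days.
3. On Wednesday, start several dilutions in AYE with selection, around OD600 0.05 to 0.3 plus a few lower, so you have matched early exponential cultures tomorrow. Seed about 40,000 RAW cells per well in white 96-well plates. THP-1 cells need PMA about three days before infection.
4. On Thursday, induce in early exponential phase with 0.5 mM IPTG, assuming a tac promoter, for about 2.5 hours. Harvest all strains in late exponential phase, while the OD is still rising, then wash away free HiBiT. Don't wait for peak motility, because the icmS mutant degrades the coupling protein DotL on entering stationary phase, making even independent effectors look dependent.
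5. Give the cells warm, HEPES-buffered, phenol red-free medium with IPTG and live-cell substrate, without antibiotics. Add DrkBiT peptide to suppress extracellular signal.
6. Infect triplicates at MOIs of 10 and 50, taking OD 1 as roughly a billion bacteria per mL. Include uninfected wells, and spin at 200 g for five minutes.
7. Read every three to five minutes for two hours in a reader prewarmed to 37°C. Meanwhile, plate the inocula and measure expression in lysed bacteria with added LgBiT.
8. Subtract each construct's dotA signal and express the icmS area under the curve as a fraction of wild type. Repeat on three days at the lowest MOI that separates the controls clearly.

High dotA signal usually means lysis, so lower the MOI and check cell viability. If RalF drops in icmS despite equal expression, harvest earlier. If everything is dark, test the macrophages with detergent and HiBiT control protein. Should the LgBiT line be delayed, CyaA fusions work in unmodified cells, at the cost of recloning.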